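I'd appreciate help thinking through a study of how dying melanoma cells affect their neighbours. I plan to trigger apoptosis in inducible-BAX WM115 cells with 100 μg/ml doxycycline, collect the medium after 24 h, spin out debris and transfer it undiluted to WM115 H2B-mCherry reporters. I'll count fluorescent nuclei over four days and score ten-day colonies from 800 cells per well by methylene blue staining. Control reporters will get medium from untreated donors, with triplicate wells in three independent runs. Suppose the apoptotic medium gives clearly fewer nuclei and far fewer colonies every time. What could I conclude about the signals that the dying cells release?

Let's follow what goes into the transfer tube. We have whatever the dying cells released, but we also have the doxycycline, because spinning out debris leaves a dissolved drug behind in the medium. Our control medium never contained any, so the two arms differ in both cell death and drug exposure.

Is there enough to matter? We start at 100 μg/ml, roughly 200 μM and about a hundred times a usual inducing dose. Doxycycline inhibits mitochondrial translation and commonly slows mammalian cell growth at around ten to a few tens of μg/ml. The reporters need no inducible BAX to suffer from that. Even if half the drug were lost during conditioning, we would transfer 50 μg/ml, and sparse cells trying to form colonies would be vulnerable. Carryover alone could comfortably produce both results, in every run.

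We might also wonder about spent medium, but the healthy donors should consume at least as many nutrients as the dying ones, so depletion is an unlikely explanation for this direction of effect.

So we could conclude that this medium suppresses growth, but nothing yet about signals from dying cells. The likeliest cause is doxycycline, which could even be hiding a growth-promoting signal. We should titrate down to the lowest dose that kills the donors, probably around 0.1 to 1 μg/ml, and ideally induce with a pulse, wash and then collect in fresh medium. We then compare against medium from parental WM115 cells given identical drug treatment, and against untreated donor medium spiked with any doxycycline we still carry over. If suppression remains specific to the BAX-induced donors, we can attribute it to something their death releases.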